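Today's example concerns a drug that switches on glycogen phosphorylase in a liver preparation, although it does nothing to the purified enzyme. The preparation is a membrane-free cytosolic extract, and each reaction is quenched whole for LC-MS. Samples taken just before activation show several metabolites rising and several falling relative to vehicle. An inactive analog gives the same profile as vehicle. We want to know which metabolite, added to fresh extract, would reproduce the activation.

Start with the clearest increases and add them back, just as you would ordinarily do. That is the sensible reading of these data.

When would I tell you otherwise? With intact cultured cells, a signal can be made and exported so quickly that its cellular level drops. It then spreads through a large volume of medium, where the software may overlook it. In that setting you keep the decreases as candidates and search the raw medium traces for them.

But look at what went into our instrument. There are no membranes, and we sampled the entire reaction. Nothing could have moved into an unmeasured compartment. A decrease here is a net loss of that metabolite, and adding more would oppose the change the drug produced. Nor do we have shared responses to demote, since the analog changed nothing.

So proceed in order. First, remove features that come from the buffer or the drug itself. Second, retain the significant increases over vehicle, and order them by size and reproducibility. Third, confirm their identities against authentic standards and measure the concentrations they reach, because a large fold change may still amount to very little material.

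Fourth, add each exact compound to fresh extract at doses below, at and above that concentration. Match the pH and solvent, and run vehicle and drug alongside as your negative and positive controls. Fifth, measure phosphorylase activity, including a blank without extract to catch compounds that disturb the readout. Finally, check any hit against its structural neighbors and breakdown products, since the extract may convert what you added into something else.

Could one of the falling metabolites be an inhibitor whose removal matters? Certainly, but you would test that by restoring it and asking whether activation stops. For a compound that mimics the drug when added, begin with those that went up.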